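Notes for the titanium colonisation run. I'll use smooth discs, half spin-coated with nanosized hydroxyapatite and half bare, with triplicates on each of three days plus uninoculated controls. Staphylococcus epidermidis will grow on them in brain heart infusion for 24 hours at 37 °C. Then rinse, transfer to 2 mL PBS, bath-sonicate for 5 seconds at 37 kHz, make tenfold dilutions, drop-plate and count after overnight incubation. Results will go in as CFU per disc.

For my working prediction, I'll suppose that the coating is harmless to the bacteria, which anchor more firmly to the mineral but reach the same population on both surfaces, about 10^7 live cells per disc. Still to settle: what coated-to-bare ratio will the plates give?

Let's follow the 10^7 live cells on each disc to the plate. The rinse removes loose cells, perhaps slightly more from bare titanium. The rest must then let go during sonication, because only cells in the PBS get diluted and plated. Anything still on the disc is discarded uncounted. Our ratio is therefore the true population ratio, which we've set at one, multiplied by the ratio of recoveries.

For firmer anchoring not to matter, sonication would have to strip nearly everything from both surfaces, or release mainly upper biofilm layers equally. But we give it only five seconds in a bath, whereas biofilm recovery normally takes minutes, often with vortexing. A day-old S. epidermidis film is adherent, and 10^7 cells on a disc of roughly a square centimetre average only about a monolayer or less, so many are close to the surface. We should expect partial removal that depends on grip. If, for illustration, bare titanium releases 40% and the coating 10%, we count 4 × 10^6 and 10^6 CFU, an apparent 75% reduction with nothing killed.

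Released cells can also travel as clumps, each giving one colony. That lowers both counts and could skew the ratio either way, but we have less reason to expect a consistent difference there. Repeating over three days would simply reproduce the recovery bias, and uninoculated discs can't reveal it.

So we should predict a coated-to-bare ratio below one, perhaps 0.1–0.5 as a rough guess, although the actual size needs measuring. It would look antibacterial while reflecting cells left on the mineral. Before the run, we should try several minutes of sonication with vortexing, confirm on a suspension that this preserves viability, and plate successive rounds of recovery. We should also live/dead stain both kinds of disc afterwards to see what remains. Once both are stripped and the clumps dispersed, the ratio should approach one.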